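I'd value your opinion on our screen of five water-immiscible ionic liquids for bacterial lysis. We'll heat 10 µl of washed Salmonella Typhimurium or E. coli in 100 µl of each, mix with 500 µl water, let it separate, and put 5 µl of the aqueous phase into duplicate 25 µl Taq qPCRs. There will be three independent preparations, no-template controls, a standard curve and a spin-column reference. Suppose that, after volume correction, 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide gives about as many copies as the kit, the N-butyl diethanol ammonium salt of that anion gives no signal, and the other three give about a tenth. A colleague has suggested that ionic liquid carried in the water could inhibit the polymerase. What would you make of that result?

A copy number here depends on DNA being released, entering the water and then amplifying. Immiscible liquids still dissolve somewhat, and your aqueous phase makes up a fifth of each reaction. The pyrrolidinium salt dissolves at roughly under 1%, and since it matches the kit, that carryover is evidently tolerable. But the diethanol ammonium cation has two hydroxyls and an acidic proton, so I'd expect much more of it in the water, plausibly enough to upset the buffer or disable Taq. Would your controls reveal that? No, because neither the standards nor the kit extract contain it, and no-template controls are negative anyway.

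So your colleague's point matters. The pyrrolidinium salt works, but the blank result could conceal perfectly good lysis, and the three low results could reflect partial inhibition. I'd spike known DNA into cell-free aqueous extracts of each liquid, compare with water, and rerun the samples diluted tenfold and a hundredfold. Delayed spikes, or corrected counts that rise on dilution, would indicate inhibition. Until then, I wouldn't rank those four for lysis.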